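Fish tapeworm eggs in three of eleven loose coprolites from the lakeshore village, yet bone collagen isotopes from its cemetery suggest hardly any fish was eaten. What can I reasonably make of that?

The two results are compatible, and the likeliest reading is that fish was eaten occasionally, sometimes raw or undercooked, without being a major protein source. One meal can establish a tapeworm that sheds eggs for years, whereas adult collagen averages protein intake over a decade or more and can easily miss a small contribution.

Before settling on that, I'd check these possibilities in order:

1. The coprolites may be from dogs. They carry fish tapeworm and often get raw offal, so this is a serious contender with loose specimens. Abundant chewed bone is a quick hint. Faecal sterols and bile acids are better evidence, but a human profile is provisional, as dogs eating people's food or faeces might give one too. Starting with the three positives, however human they look, shotgun sequence interior samples and compare dog and human reads, checking for ancient damage. Gut microbial DNA helps distinguish dog faeces from a meal of dog meat. If dog DNA dominates despite human lipids, report the specimen as possibly canine and leave it out of the human count.

2. The isotopes may be hiding fish. Freshwater fish vary widely and can overlap terrestrial foods, so measure fish and livestock bones from the site and use a mixing model to see how much fish the data allow. Sulphur isotopes can help if the local baselines differ, with amino acid isotope analysis as the fallback.

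3. The cemetery may represent different people. Compare the phasing, and if necessary date terrestrial plant remains from the coprolites, which avoids the freshwater reservoir effect.

Look through the coprolite residues for fish bones and scales as well, and check whether the excavation used fine sieving, since hand collection misses most fish remains. Don't treat three of eleven as a prevalence, because all three could come from one individual.

For now, you could write: "Fish tapeworm eggs indicate consumption of raw or undercooked fish by people or their animals, while collagen isotopes suggest that fish was a minor protein source for those buried in the cemetery."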